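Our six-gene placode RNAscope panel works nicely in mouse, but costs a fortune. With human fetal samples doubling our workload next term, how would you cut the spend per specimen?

I'd move the routine work to HCR and keep RNAscope for the weakest transcripts and most precious sections. You'll need new probes for human anyway, so this is a good time to switch, and the same amplifiers serve both species.

Check each gene in human fetal skin expression data before buying. If DKK4 is among your six, I'd drop it from the routine human panel and rely on EDAR, FGF20 or SHH. Though strong in mouse placodes, it's likely to be below detection in uncultured human fetal skin.

Order split-initiator probes as DNA oligo pools, aiming for 20 to 30 pairs per gene, or more for scarce transcripts if length allows. A pool typically covers hundreds of slides, leaving hairpins as the main running cost. Ready-made probes from Molecular Instruments cost more but save the design work. Run two sets of three genes on adjacent sections, so you need only three amplifiers.

On fixed-frozen sections, start with 4 to 16 nM probe overnight at 37°C, then 60 nM of each hairpin overnight at room temperature, using 50 to 100 µl under a coverslip. HCR is usually dimmer, so put the weakest gene in far red, where skin autofluorescence is lowest. Compare it with RNAscope on neighbouring mouse sections this term, repeat on one good human specimen, and switch only the genes that agree.

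With either method, the quickest saving is staining fewer slides. Find placodes first with a quick stain of every fifth section, then probe only the neighbours. Group small pieces from several specimens inside one tight hydrophobic barrier, since reagent use follows area. Check each human specimen with a positive control probe before committing the panel, because degraded tissue wastes a whole run. If your six include SOX2 or LEF1, good antibodies can replace those probes wherever protein answers the question.

I'd stay with RNAscope if the human tissue is archival paraffin, where its sensitivity earns the price, or if you expect too few specimens to repay a month of optimisation. In that case, get a bulk quote, run three core markers on everything and reserve the full panel for representative stages. Compare the options by cost per usable specimen, including repeats and your time.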